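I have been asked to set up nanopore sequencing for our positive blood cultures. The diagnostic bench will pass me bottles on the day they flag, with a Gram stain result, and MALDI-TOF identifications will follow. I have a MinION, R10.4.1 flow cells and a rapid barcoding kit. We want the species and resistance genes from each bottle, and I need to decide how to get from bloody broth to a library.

Most people would begin by removing the human cells, and that was my first thought too. But what would it buy me? The microbes have already multiplied in the bottle, so I expect only about a third of the bases to be human. With host fraction h, perfect depletion multiplies microbial yield by 1/(1−h), or roughly 1.6. Against that modest gain, depleted extracts can be impure enough to kill the pores and lose the whole run. I will leave the broth untreated.

1. I will draw 1–1.5 mL within about a day of flagging.
2. It will go straight into the QIAamp BiOstic Bacteremia protocol, with the kit's own pelleting, bead beating and inhibitor removal. I will add no preliminary spin, selective lysis or wash.
3. I will quantify by fluorometry and read both absorbance ratios, since a normal A260/280 can hide an unusable extract.
4. If A260/230 is below 2.2 or A260/280 is below 1.8, I will clean with 1.8× AMPure XP beads and remeasure. Anything still impure stays out, because every sample shares the pores.
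5. I will use 200 ng per barcode and pool about 12 samples.
6. I will leave adaptive sampling off and discard human reads in software.

For resistance genes I want 25× coverage, meaning the organism's bases divided by its genome size. I should allow about 8 hours for staphylococci and up to 20 for Enterobacterales. Susceptibility testing must continue.

The purity cutoffs are empirical, and some laboratories do make depletion work. I will therefore pilot a few bottles with negative controls, watch pore survival, measure h and check identifications against culture. Only if human DNA limits coverage will I try depletion, using split samples on separate flow cells and comparing microbial bases per hour.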